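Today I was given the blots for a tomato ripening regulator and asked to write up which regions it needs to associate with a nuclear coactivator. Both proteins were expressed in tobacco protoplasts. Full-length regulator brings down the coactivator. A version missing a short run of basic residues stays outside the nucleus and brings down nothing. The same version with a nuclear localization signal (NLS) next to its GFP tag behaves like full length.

Blots like these can arise in two ways. The basic run may simply deliver the regulator to the nucleus, or it may also help binding, with the added NLS covering both jobs wherever it is attached. That substitution is unproven, and nobody knows how often rescue misleads, but these lanes cannot exclude it. For now I'll write "binding role unresolved".

To go further, I'll match the run to the four-residue classical monopartite core and mutate only its third residue, which importin needs least. I want an alanine version and a gentler change, neither with an extra NLS. A nuclear paralog that binds poorly could supply the gentler residue. After confirming nuclear GFP, I'll precipitate both beside full length and the deletion.

Lost association in a nuclear mutant would implicate the motif beyond import. Retained association would clear only those substitutions. I'll also rebuild our motif at each candidate NLS of that paralog and check localization, treating a gain as support and failure as inconclusive. Direct contact and relevance in fruit would still need their own tests.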